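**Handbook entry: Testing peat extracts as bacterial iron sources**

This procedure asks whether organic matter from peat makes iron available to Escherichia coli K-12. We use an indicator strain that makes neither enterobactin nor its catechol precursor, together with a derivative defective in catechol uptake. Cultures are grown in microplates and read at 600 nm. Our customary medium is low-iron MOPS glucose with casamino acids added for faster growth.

The standard practice is to compare extract wells with a "no siderophore" control in the customary medium, but that control may already hold an iron carrier. Commercial casamino acids can contain catechol-like compounds that feed a siderophore-null parent while its uptake mutant starves. The evidence comes from staphylococci and the compound remains unidentified, so treat this as a possibility to check in E. coli.

1. **Begin with defined medium at neutral pH, leaving out casamino acids.** This avoids a background that could obscure an active extract. Chelex removes metals and is no substitute for omission. Acidity can let ferrous iron bypass the transporter.

2. **Enrich only if yield is poor even with iron.** Use filter-sterilized purified amino acids, covering auxotrophies, at the lowest concentration that gives good iron-replete growth. This is a precaution, so it also needs validation.

3. **Check every supplement without extract.** Grow both washed strains with and without it, each with and without about 20 µM FeCl₃. This separates iron delivery from amino acid nutrition.

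4. **Interpret any gap before continuing.** If the supplement helps the parent preferentially and iron lets the mutant catch up, suspect a hidden ligand and confirm by complementation. If the mutant stays behind, investigate another defect.

5. **Suppress the background if casamino acids are unavoidable.** Using one lot, titrate an iron-withholding agent until the parent cannot grow unaided but is still rescued by a usable catechol, such as enterobactin. Repeat for each lot and organism, because the right dose may differ.

6. **Require three controls to pass.** Both strains must grow poorly without ligand, both must grow with excess iron, and the known catechol must rescue only the parent. Together these show a low background, healthy cells, and transporter dependence.

7. **Calculate each strain's response.** Subtract OD without extract from OD with extract, first correcting each against a matching sterile blank because peat is colored. Report transporter-dependent uptake only when the response decreases in the mutant and is restored by complementation.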